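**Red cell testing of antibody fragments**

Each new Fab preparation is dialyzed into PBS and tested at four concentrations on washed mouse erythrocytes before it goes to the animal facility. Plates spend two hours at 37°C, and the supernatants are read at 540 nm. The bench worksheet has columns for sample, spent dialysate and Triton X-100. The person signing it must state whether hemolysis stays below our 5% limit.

Subtracting the dialysate reading can pass a preparation that should fail. Cells without protein around them may lyse spontaneously, and a Fab may suppress that lysis, so you would subtract more background than its wells contain.

1. Dilute bovine serum albumin (BSA) in dialysate to match each Fab molarity. This is the essential step, because it gives control cells protein protection too.
2. Plate Fab, BSA, dialysate and Triton together, so that cell age and handling are identical.
3. Read a time-zero supernatant to see how much background develops later. If BSA wells climb substantially, use fresher cells or incubate more briefly.
4. At each concentration, calculate 100 × (Fab − BSA) / (Triton − BSA) from the absorbances. Apply the limit to this percentage, since a tie with dialysate cannot establish inactivity.
5. Record dialysate separately. A reading above BSA shows that it would have been an unsuitable zero.
6. Confirm slight positives through dose dependence and a second inert protein, because the Fab might merely protect less well than albumin.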